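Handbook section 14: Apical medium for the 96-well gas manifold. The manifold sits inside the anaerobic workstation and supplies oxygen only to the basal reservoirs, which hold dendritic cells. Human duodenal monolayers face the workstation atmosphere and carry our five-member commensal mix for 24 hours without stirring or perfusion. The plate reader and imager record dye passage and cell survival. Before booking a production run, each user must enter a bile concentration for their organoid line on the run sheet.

1. Pilot with dendritic cells, bacteria and final gas settings. Under apical hypoxia, bile alone can kill the epithelium and commensals alone can overgrow it, yet together they can leave it intact.
2. Run 0, 2, 4 and 8 mM conjugated bile salts (4:1 with phosphatidylcholine), each sterile and inoculated. Keep sterile 0 and 4 mM wells in air to reveal oxygen's contribution.
3. Read live/dead staining and Lucifer Yellow permeability, because dead sheets can look confluent.
4. Measure basal cytokines and each strain by viability qPCR. These reveal inflammation, overgrowth and missed inoculations.
5. Pass or fail each dose on its inoculated wells, against hypoxic wells with neither addition, using replicate scatter as the margin. Never require bile-only or bacteria-only wells to pass, since that can eliminate the working dose.
6. Record the passing dose closest to the fasted level, about 4 mM. An untested reduction may allow overgrowth, and around 12 mM you should expect injury even with bacteria.

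Supporting evidence is narrow, so repeat this plate for every donor and mix.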